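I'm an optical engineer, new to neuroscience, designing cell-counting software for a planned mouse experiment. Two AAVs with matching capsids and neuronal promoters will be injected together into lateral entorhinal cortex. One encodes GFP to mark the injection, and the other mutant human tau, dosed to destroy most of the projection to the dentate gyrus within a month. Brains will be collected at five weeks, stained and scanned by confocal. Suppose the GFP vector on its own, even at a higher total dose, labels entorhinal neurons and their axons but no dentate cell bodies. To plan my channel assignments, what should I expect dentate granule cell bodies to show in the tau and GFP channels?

Entorhinal axons contact granule cell dendrites in the dentate molecular layer, while the cell bodies sit in a separate, tightly packed band. The usual expectation is that tau crosses those connections and GFP stays behind, giving tau-positive, GFP-negative cell bodies. The question is whether your control justifies the GFP half of that.

It does make direct spread of the injection, or routine passage of vector across healthy synapses, unlikely, particularly as it used a higher dose. But those axons stayed intact. In your experiment most will disintegrate within a month, a week or more before collection, and their contents will be released or cleared right beside the granule cell dendrites.

The amounts could matter. Each granule cell receives thousands of entorhinal contacts. At roughly a tenth of a cubic micrometre per terminal, that totals a few hundred cubic micrometres, comparable to its own cell body. Transfer of just one percent could therefore give around one percent of the donor concentration, potentially detectable with antibody staining. Glia will clear much of the debris, but GFP is abundant, stable and smaller than tau, so I see no basis for assuming only tau gets through. Any vector released from dying neurons could also carry either gene, and expression would amplify a tiny transfer. Degradation works against lingering GFP protein, which makes its brightness hard to predict.

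I would expect human tau in a subset of granule cell bodies, with a real chance of GFP there too, including in the same cells. I am less sure of the GFP than the tau, but would not build software that assumes its absence. Segment cells using an independent nuclear or neuronal channel, in three dimensions to exclude neighbouring debris, then score tau and GFP separately, allowing all four combinations. Keep double-positive cells rather than rejecting them as injection spillover or bleed-through, since they could reflect transfer caused by the degeneration itself.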